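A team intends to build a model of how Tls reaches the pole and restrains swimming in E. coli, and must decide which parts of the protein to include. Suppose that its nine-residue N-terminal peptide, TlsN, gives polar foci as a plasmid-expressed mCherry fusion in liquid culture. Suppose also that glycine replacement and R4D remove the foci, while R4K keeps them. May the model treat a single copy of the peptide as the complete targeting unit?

Question 1. What would a quick "yes" get wrong?

It would build a property of the fusion into the model as a property of the peptide. In liquid-grown E. coli, TlsN forms foci with mCherry but almost none with monomeric superfolder GFP (sfGFP), although full-length Tls localizes with that same tag. The mutants all carry mCherry, so they establish only that the peptide is required. mCherry probably helps by pairing weakly, though it might instead yield more intact fusion.

Question 2. What experiment should the model rest on?

The essential construct is TlsN fused to monomeric sfGFP with arginine at position 206. Beside it, run two dimerizing fusions, one carrying R206A and the other N149Y, with the same linker and vector. Express these C-terminally tagged constructs in MG1655 in liquid tryptone broth with 15 µM IPTG, and score the fraction of cells with foci. Include full-length Tls on monomeric sfGFP as the positive control. Avoid cells grown on 0.5% agar, where Tls disperses and none of these tags localizes TlsN.

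Expect scarcely any foci with the monomer and pronounced localization with either variant. Before assigning the difference to dimerization, confirm by immunoblot that the fusions are intact and present in similar amounts, and make sure each tag is diffuse by itself.

Question 3. What should the model then contain?

It should describe TlsN as sufficient for localization when dimerized. The missing Trg-like region might supply that pairing in native Tls, but this can enter only as a hypothesis. Control of swimming needs its own gene-expression and motility assays, because TlsN-mCherry only partly represses flagellar genes and does not significantly inhibit motility. The team should use the dimerized peptide as its minimal targeting unit and keep full-length Tls for the model's effect on swimming.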